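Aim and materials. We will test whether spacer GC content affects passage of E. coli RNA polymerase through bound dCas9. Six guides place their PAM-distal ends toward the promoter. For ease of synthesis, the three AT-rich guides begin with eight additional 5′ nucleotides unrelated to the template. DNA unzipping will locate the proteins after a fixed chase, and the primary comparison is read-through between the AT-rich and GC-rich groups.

Only the AT-rich guides have unpaired 5′ tails, exactly where polymerase starts displacing the guide. Such tails increase read-through, probably by initiating RNA–DNA separation, and could masquerade as a GC effect. We will therefore base the primary comparison on six guides without extensions. We will not pad all six, because tails may not act equally. Nor will we substitute repeats that pair with the displaced DNA strand, since these bridge the bubble and strengthen blocking. Because evidence on tails is limited, a secondary analysis will compare each original AT-rich guide with its trimmed version.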